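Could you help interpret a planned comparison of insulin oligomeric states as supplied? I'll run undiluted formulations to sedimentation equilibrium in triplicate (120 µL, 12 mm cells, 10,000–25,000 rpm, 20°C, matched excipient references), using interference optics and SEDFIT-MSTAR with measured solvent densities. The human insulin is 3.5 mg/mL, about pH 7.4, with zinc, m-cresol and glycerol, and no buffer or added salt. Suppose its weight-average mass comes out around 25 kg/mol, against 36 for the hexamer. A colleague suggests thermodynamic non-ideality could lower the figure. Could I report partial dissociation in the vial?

No, that result would not establish dissociation, because non-ideality could account for the whole shortfall.

MSTAR gives an apparent mass, which repulsion between molecules lowers. At pH 7.4, a zinc insulin hexamer carries very roughly ten negative charges. Glycerol and m-cresol provide no screening, leaving perhaps a few millimolar ions from the zinc salt and pH adjustment.

As a rough Donnan estimate, the true mass is divided by 1 + Z²c/(2I), where Z is the effective charge, c the hexamer concentration (about 0.1 mM) and I the ionic strength. Even an effective charge of five at 3 mM gives a factor of about 1.4, enough to make intact hexamers appear close to 25 kg/mol. Matched references, measured densities and triplicates do not remove this effect.

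Report the figure as an apparent mass. Then run a concentration series in matched excipients, with and without about 100 mM NaCl. Apparent mass rising on dilution at low salt would demonstrate non-ideality. Recovery to 36 with salt would support it, although salt also favours assembly.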